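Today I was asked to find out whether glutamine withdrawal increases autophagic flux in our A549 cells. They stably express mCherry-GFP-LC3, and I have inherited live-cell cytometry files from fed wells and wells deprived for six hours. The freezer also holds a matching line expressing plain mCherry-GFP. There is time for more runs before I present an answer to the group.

I must score each colour separately. Within six hours, digestion can lower mCherry nearly as much as acid lowers GFP, so dividing them could erase real flux.

I'll treat both lines identically, letting the one without LC3 reveal nonspecific changes. Per channel, I'll calculate R = (deprived/fed median with LC3) / (deprived/fed median without LC3). Then 1 − R(GFP) measures autolysosome formation and 1 − R(mCherry) measures degradation, with positive values meaning activation.

Findings differ between labs, so I'll check whether our red signal drops and whether bafilomycin prevents both losses.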